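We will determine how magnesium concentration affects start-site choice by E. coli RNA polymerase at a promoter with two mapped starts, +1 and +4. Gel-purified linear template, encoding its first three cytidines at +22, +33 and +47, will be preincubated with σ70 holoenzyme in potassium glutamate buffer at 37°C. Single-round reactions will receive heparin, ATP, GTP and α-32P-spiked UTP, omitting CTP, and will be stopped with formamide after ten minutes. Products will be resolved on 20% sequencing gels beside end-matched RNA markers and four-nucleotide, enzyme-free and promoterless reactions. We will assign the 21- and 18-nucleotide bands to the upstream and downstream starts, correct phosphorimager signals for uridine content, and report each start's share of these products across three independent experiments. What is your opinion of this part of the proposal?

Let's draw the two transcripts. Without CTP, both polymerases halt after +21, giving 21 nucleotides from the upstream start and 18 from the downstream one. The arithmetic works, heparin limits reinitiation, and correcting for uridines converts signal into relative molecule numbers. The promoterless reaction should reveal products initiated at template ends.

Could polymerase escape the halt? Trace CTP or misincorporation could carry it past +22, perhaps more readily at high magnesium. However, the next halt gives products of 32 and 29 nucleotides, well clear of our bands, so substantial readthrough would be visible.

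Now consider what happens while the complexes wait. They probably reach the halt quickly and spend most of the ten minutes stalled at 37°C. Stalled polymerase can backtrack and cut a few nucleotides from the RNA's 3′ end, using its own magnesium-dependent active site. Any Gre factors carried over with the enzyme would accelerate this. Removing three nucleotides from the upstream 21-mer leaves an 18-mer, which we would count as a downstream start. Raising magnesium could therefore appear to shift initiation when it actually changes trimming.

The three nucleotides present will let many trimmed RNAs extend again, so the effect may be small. Does that recovery need anything we have left out? The first cytidine is at +22, so replacing +19 to +21 takes only nucleotides that are present throughout. A trimmed RNA stays in the polymerase with its new 3′ end in the active site, and extension is normally much faster than intrinsic cleavage. Little trimmed RNA should therefore be present when we stop the reaction.

Length assignment really goes wrong when RNA from one start has a lasting halt at the length expected from the other. That happens when two stops are as far apart as the two starts. A cytidine at +25, for example, would let a leaking +4 transcript halt at exactly 21 nucleotides and pass as an upstream product. Our starts are three positions apart, whereas the cytidines at +22, +33 and +47 are eleven and fourteen apart. Readthrough gives 29 and 32 nucleotides, then 43 and 46, and adds to neither scored band. Both complexes also halt on the same sequence, so they should leak about equally and keep their ratio.

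We should go ahead as written, assigning the 21-mer to +1 and the 18-mer to +4 and reporting their uridine-corrected shares across the three experiments.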